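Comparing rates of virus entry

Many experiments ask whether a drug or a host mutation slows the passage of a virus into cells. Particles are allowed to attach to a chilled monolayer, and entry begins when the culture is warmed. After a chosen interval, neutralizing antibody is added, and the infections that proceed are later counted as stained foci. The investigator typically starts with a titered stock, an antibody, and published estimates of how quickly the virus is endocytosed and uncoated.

The usual approach treats the uncoating half-time as a ceiling on the warming interval, but this can make the interval severalfold too short and leave controls nearly blank. Although uptake happens first, measured escape also depends on the antibody. For human astrovirus 1, genome release is half complete in about 40 minutes, whereas half-escape takes roughly an hour with a monoclonal and twice that with polyclonal serum. The reason is unsettled, and sera need not always give longer times. Human metapneumovirus, by contrast, can pass half-escape within ten minutes.

The interval must therefore be read from a vehicle-only curve made with the intended virus, cells and antibody. Hold dilution, exposure time and temperature constant, and verify that antibody added before warming abolishes nearly all foci. Sample from five minutes to four hours, widening the range if necessary to bracket the midpoint. Calculate:

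Escaped fraction = foci with antibody ÷ foci without antibody.

Compare treatments at the interpolated time where this equals 0.5, using a separate denominator for each. Delayed entry reduces the fraction. Recalibrate whenever the antibody step changes.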